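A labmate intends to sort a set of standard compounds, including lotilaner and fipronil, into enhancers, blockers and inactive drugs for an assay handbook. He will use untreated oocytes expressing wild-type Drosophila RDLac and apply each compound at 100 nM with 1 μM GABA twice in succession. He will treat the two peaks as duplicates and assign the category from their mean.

Successive peaks come from receptors with different drug histories, since only the first starts with no prior exposure. For lotilaner, that peak averages some 30% above baseline, while the next lies some 30% below. His supposed duplicates would cancel, making an antagonist appear inactive. Fipronil reduces both, although the drugs are about equally potent after preincubation.

He should keep both applications, normalize to each cell's baseline, and calculate separate first-pulse and second-pulse means from roughly ten cells. If enhancement turns into inhibition, he should list a blocker and note its opening increase.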